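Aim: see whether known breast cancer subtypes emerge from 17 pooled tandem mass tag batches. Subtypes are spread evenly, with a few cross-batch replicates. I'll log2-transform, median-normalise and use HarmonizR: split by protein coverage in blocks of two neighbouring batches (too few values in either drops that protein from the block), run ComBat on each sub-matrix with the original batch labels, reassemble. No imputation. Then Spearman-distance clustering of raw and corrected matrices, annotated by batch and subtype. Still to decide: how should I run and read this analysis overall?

Run it as planned, and use the corrected matrix for the biological reading. Expect the raw samples to cluster mainly by batch. After correction, batches should intermingle, cross-batch replicates should sit close together, and the main subtype structure should emerge. Basal-like tumours will probably separate most clearly, while luminal A and B may overlap.

Could blocking leave enough batch effect to hide the subtypes? That would be a risk if each pair were treated as one batch, because the difference between its members would survive. Here the blocks only decide which sub-matrix a protein enters. ComBat still receives the original labels and estimates a separate location and scale adjustment for every batch. Discarded values become missing, so they carry no uncorrected signal into the clustering.

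The cost is some coverage, mostly among patchily detected proteins. Proteins measured in all 17 batches lose nothing, and subtype differences involve broad, correlated programmes such as oestrogen signalling, proliferation and basal keratins. Losing some sparse measurements should barely move rank correlations calculated over thousands of proteins. Because subtypes are evenly spread, removing batch means will also leave their contrasts largely intact.

Calculate Spearman distances on pairwise-complete values, use the same linkage for both matrices, and keep subtype labels out of the correction. Read the batch annotation first, then the replicates, then the subtypes. Mixed batches, reunited replicates and subtype-enriched branches together mean that the pooled data recover the known biology.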